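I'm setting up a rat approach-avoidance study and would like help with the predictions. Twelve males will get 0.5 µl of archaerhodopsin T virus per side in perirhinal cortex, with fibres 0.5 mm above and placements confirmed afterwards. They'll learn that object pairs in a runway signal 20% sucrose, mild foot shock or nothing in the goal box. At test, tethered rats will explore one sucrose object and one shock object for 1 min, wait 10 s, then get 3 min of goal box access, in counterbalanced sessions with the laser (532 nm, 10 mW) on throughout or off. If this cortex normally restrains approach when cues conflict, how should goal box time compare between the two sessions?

Your logic runs in a clear direction: archaerhodopsin suppresses perirhinal firing, so if that activity holds approach back, illumination should release it. Comparing each rat with itself cancels the surgery, expression and tether, while counterbalancing spreads extinction across conditions.

What doesn't cancel is the light. You will deliver 10 mW for about 250 seconds in only one session, and green light is well absorbed by blood. As a rough estimate, tissue near the tip will warm by a degree or so, with less at the injection site 0.5 mm below. Most of that rise comes early and then levels off. It can alter firing, but to reverse your prediction it would have to outweigh direct hyperpolarisation of the same tissue, which is unlikely. It could still contribute to a small difference.

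Rats can also see 532 nm light, so leakage at the ferrules would add a cue absent from training. That could distract them or weaken recall of the shock association. However, a steady glow travels with the rat and doesn't mark the goal box, and opaque sleeves plus habituation to a masking light should leave little effect beside that of sucrose and shock cues.

I would predict more goal box time with the laser on than off, probably with earlier entry and fewer retreats. Pilot the shock level so that laser-off times leave room to rise within the 180 seconds. Light artefacts are unlikely to change that direction, but these twelve rats alone cannot measure their share. Before attributing an observed increase specifically to inhibition, show that it exceeds the on-minus-off difference in identically illuminated rats expressing only a fluorophore.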